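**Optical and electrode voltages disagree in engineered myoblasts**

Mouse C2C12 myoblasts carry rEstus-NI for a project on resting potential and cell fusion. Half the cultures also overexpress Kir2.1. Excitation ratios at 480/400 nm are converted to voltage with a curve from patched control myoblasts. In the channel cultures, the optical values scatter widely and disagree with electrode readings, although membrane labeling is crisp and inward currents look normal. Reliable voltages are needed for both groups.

**Likely cause.** The control curve no longer describes the indicator. Kir2.1 can take away about half of the rEstus-NI response, and heavy expression can move the midpoint tens of millivolts positive or flatten the curve. Ratios are affected too. Because suppression does not depend on conduction, series-resistance compensation will not cure it.

**Diagnosis**

1. Clamp myoblasts from both groups over −120 to +80 mV, dividing each cell's fluorescence by its value at −120 mV.
2. Fit each cell with F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)), where A is amplitude, Vh is midpoint and k is slope factor. Do not trust parameters from almost flat traces.
3. Take ΔF = F(−120) − F(+80) and calculate loss = 1 − ΔF(with channel)/ΔF(alone). Compare midpoints as well.
4. Plot ΔF against current density at −120 mV. Extra scatter and weaker signals at larger currents point to interference.
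5. Repeat with nonconducting Kir2.1-V302M. If the loss remains, clamp error from large currents cannot explain it.

**Remedy**

The most useful change is to replace the channel or the sensor. If any hyperpolarizing channel will serve, try Kir2.2 and titrate its DNA against electrode measurements of resting potential. If the project concerns Kir2.1 itself, introduce A79W into the sensor's S1 helix. This leaves a modest loss in rEstus-NI and almost none in rEstus2s, which becomes slightly slower. Repeat steps 1–3 and accept the new pairing only if both loss and shift are small.

Then recalibrate in cells with the same channel expression as the experimental cultures. An average curve can still misread individual cells when expression is uneven.

**Limits.** Direct binding is inferred, and the evidence comes from overexpression in cell lines. Whether native myoblast Kir2.1 interferes is unknown, so check against an electrode again as the cultures differentiate.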